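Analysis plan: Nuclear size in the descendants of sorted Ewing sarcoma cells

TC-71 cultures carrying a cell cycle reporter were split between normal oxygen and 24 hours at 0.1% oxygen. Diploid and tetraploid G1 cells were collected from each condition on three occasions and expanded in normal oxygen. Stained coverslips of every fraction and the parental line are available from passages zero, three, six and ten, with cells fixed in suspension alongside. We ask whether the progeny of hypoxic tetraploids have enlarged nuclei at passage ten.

The primary comparison will be exposed tetraploids against unexposed diploids at passage ten. Exposed diploids will be analyzed as a treatment group, because their nuclei may start out normal and enlarge during expansion. Using them as the denominator could give a ratio near one despite substantial enlargement in both fractions.

Within each sort and passage, every nucleus will be scored as log2(area / unexposed diploid median). Histograms will share bins spanning the pooled data. For each population, we will report the median ratio and the percentage exceeding the reference's 95th percentile.

We will plot raw medians against passage to verify that the reference is stable. Should the exposed fractions converge, their early coverslips will establish which changed. Overlap at passage ten will not by itself count as reversion or sorting failure.

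DNA cytometry will establish initial purity and final ploidy for all fractions, and we will compare independent sorts to assess contaminant outgrowth. Because delayed enlargement has support from only one line, its occurrence here will be tested through the time course.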